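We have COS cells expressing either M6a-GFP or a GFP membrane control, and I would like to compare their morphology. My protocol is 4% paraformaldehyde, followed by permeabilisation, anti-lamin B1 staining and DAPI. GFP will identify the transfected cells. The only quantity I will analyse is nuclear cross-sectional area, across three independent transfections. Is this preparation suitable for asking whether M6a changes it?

Yes, it is suitable. M6a-overexpressing cells need special care when the result depends on counting or measuring their thin surface tubules. DiI-C18 labels those only in part, and fixation can shorten or remove protrusions, so such work calls for tracing the protein's tag and comparing live with fixed cells. Your outcome is nuclear area. A faint or missing tubule tip never enters that measurement, and you can recognise transfected cells from GFP in the cell body.

Plate both groups at similar density, and fix and stain them side by side. Acquire short confocal stacks with the same settings, avoiding saturation in the nuclear channels. Select GFP-positive cells by a rule set in advance, and exclude mitotic cells and nuclei cut by the image edge. Segment nuclei from DAPI, confirm the boundaries against the lamin rim, and measure area with the group identities hidden. Summarise each transfection separately and treat those as your replicates.

Go ahead with your standard fixation and immunostaining as written.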